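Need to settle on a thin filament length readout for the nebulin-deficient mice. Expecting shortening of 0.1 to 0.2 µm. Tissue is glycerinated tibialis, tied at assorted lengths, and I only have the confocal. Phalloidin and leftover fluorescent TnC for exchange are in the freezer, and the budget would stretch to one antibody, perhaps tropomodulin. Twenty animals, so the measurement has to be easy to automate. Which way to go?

Buy the tropomodulin antibody (Tmod1) and co-stain with phalloidin. Peaks are easier to fit automatically than edges, and a confocal can readily detect a 0.1 µm shift. Skip TnC, since exchange in rigor can favor the I-band and make filaments look short. That varies between preparations, so check against Tmod if you ever use it.

- Choose stretched bundles, ideally with sarcomeres around 2.8 to 3.2 µm, so neighboring pointed ends separate. Relax, fix in 4% paraformaldehyde and cryosection longitudinally.
- Use a 1.4 NA objective and 50 to 70 nm pixels.
- Fit the Tmod peaks flanking each Z-line, identified from phalloidin, and halve their separation. Reject merged doublets.
- Measure about 50 sarcomeres across several fibers per mouse, blinded, and compare animal means at matched sarcomere lengths.

Pilot one mouse per genotype first. If Tmod stains poorly after glycerination, fall back on phalloidin half-maximum edges.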